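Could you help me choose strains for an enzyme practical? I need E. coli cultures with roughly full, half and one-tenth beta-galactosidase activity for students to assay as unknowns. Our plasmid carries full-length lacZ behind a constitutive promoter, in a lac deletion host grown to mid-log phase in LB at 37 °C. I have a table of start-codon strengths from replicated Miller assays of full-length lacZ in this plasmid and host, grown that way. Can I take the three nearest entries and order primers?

The usual approach is to read codons off a table, and its weakness is that the values may not carry over to a different gene. A new coding sequence can shift strengths severalfold and reorder them, probably through mRNA folding or nearby starts. In that case you would randomize the target's start codon and screen.

Your table, however, was measured on full-length lacZ, with your plasmid, host and growth conditions. It already describes the gene you want to tune, so go ahead.

1. Keep the standard start for full activity, and choose the entries nearest 50% and 10% of it. Where two are similarly close, prefer the one with tighter replicates.
2. Make the two substitutions by site-directed mutagenesis, leaving the neighboring bases alone, and confirm them by sequencing.
3. Rehearse the practical with three cultures per strain and an empty-vector blank.
4. Choose dilutions and reaction times that keep all three strains within the assay's linear range, then freeze stocks for the class.

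There is no need to build a library.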